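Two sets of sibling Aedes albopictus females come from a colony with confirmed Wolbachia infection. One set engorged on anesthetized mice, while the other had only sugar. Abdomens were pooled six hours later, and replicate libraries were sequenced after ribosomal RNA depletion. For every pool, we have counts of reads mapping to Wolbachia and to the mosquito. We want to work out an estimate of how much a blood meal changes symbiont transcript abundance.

Establish first what entered the midgut, because that determines what the comparison means. Write the expected log abundance on sugar as S, and let B be the effect of intact blood. A meal containing heat-inactivated serum adds another term, H, because heating disables some blood components. Subtracting the sugar group then gives (S + B + H) − S = B + H. A negative H can cancel a real response, and separating the terms requires a matched unheated meal.

These females drank from living mice. Nothing was heat-inactivated, so H is zero and the ordinary two-group comparison estimates B directly. No additional meal is needed.

Both read counts grow with sequencing depth, so their ratio cancels it. For each pool, calculate A = 1,000,000 × Wolbachia reads ÷ host-mapped reads. Estimate B as the mean log₂ A of the fed pools minus that of the sugar pools, with a confidence interval based on variation among pools. The fold change is 2^B.

Report this as the change relative to host RNA at six hours. DNA qPCR can show whether bacterial numbers also changed.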